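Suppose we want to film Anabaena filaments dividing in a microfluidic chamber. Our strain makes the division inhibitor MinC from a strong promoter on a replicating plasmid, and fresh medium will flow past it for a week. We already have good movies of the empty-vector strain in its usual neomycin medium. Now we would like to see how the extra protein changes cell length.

Reuse that medium, and you might report that the construct is always lethal, when gentler selection could sustain it. More antibiotic probably favors more plasmid, and therefore more MinC. You may need about a tenth as much, though that estimate comes from another species and protein. So, before filming, halve the dose stepwise down to a thirty-second. Passage each culture several times, checking spun samples for the blue supernatant that marks lysis. Early growth can flatter the dose fourfold. Film both strains at a level where your overexpressor stays intact and still overexpresses.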